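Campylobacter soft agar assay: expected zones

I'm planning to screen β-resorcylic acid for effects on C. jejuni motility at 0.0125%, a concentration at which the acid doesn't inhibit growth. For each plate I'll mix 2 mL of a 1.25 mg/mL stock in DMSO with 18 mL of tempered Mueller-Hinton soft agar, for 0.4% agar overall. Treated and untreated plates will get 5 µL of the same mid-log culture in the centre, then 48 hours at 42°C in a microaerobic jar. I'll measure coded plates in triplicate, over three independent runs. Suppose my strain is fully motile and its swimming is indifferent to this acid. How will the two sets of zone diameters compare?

Your dilution gives the intended 0.125 mg/mL of acid, but 2 mL of stock in 20 mL also makes the treated agar 10% DMSO, or about 1.4 M. As written, the untreated plates get none.

Soft agar assays were developed largely with robust enteric bacteria, and they rely on cells multiplying as well as swimming. The visible edge advances as the population grows, consumes nutrients and follows the resulting gradients. Zone size therefore reports motility only when both media support comparable growth. Knowing that the acid doesn't inhibit growth tells you nothing about this much solvent.

Could the DMSO be too mild to matter? At a few tenths of a percent, I would expect little effect, and around 1% is commonly tolerated. At 10%, it perturbs membranes and lowers water activity, and it slows or stops many bacteria hardier than yours. C. jejuni is fastidious and copes poorly with stress, and it will be exposed for 48 hours at 42°C. Even a partial slowing of growth or swimming would visibly shrink the zone. Coding and repeating the plates would simply reproduce that difference.

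I expect the treated zones to be much smaller than the untreated ones, possibly with little or no growth beyond the inoculation spot, even though your strain is indifferent to the acid. Make the stock 125 mg/mL and add 20 µL per 20 mL plate, giving 0.1% DMSO, or use 200 µL of 12.5 mg/mL for 1%. Put the same amount of DMSO in the controls, keep the final agar at 0.4%, and include a solvent-free set to confirm normal spreading. Merely matching the controls at 10% could leave you with two sets that barely move. With the solvent reduced and matched, the diameters should be essentially equal.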